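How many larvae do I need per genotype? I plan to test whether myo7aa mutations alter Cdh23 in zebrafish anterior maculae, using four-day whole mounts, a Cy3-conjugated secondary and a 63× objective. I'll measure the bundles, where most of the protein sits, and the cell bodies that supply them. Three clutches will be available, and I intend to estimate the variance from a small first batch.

A power calculation assumes that your readings respond to the thing being measured, and one of your regions holds only a small share of the target. When a signal lies beneath what a method can detect, replication mostly gives a more precise estimate of background. Your first batch could yield reassuringly tight cell-body values, and the full experiment a confident finding of no difference. The bundles wouldn't warn you, because they label in mutants too.

Settle detection before numbers. A conjugated secondary can show bundle Cdh23 while leaving even wild-type cell bodies blank, which conceals the large reduction there in myo7aa mutants. For that compartment, use biotinylated secondary (1:250, overnight), then avidin and biotinylated peroxidase (each 1:100 in azide-free block, premixed for 20 minutes and applied for 25), then fluorescent tyramide (1:50, initially for 20 minutes). Adjust on wild type until the pool is clear without the reaction plateauing, and check no-primary and Cdh23-deficient larvae. Estimate your cell-body variance between larvae from that stain, and budget separate Cy3 larvae for bundles.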